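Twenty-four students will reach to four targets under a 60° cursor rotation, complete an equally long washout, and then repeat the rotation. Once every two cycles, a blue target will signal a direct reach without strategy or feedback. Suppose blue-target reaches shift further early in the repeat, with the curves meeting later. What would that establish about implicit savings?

One contribution is being counted as zero because a step was taken to eliminate it. Yet a small surviving fraction can matter once something magnifies it. Irradiated soil can retain a few bacteria, which multiply on rewetting and are counted as the strain an experimenter added.

The survivor here is probably deliberate aim, magnified by rapid recall of the strategy and counted as implicit learning. It would inflate the second curve early, then lose its advantage as aiming converged.

The result therefore cannot establish implicit savings, and could conceal a reduction. Replace the interleaved probes with a cursor clamped 15° off target, which students ignore while reaching straight. Give 80–100 cycles per exposure, followed by ten without feedback. Wash out with a reversed clamp, then at least thirty normal-feedback cycles. That feedback also weakens later adaptation, so assess smaller relearning against a first-exposure group with matched practice.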